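If three plasmids go into one transfection, does a cell expressing one express them all? Often it doesn't, and nobody knows why, since even silent cells can hold abundant copies. Treating every marked cell as complete understates the output of those that really are. In general, delivering a tool is no guarantee that it has worked in each cell.

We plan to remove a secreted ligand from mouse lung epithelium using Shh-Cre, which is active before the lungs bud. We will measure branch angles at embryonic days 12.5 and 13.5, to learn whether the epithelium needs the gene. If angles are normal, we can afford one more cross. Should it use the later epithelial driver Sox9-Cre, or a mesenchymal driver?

Moving to another tissue assumes that the first was fully treated. When untreated members remain in a group, its response understates the true effect. Cre expression is like plasmid uptake, and losing both alleles is like expressing the whole set. The resemblance is one of logic only, and the lung adds a difficulty: cells that keep the gene may secrete enough for the rest. A needed source could be dismissed, and a mesenchymal phenotype would not expose the mistake, because both tissues may contribute.

Choose Sox9-Cre. With Wnt5a, it can reveal branching defects that Shh-Cre misses despite its head start, probably because Shh-Cre leaves working copies. Results differ between laboratories, so measure loss of the floxed exon in sorted epithelium from both crosses. Include Cre-only controls, score branches formed after Sox9-Cre becomes active, and check for deletion in cartilage precursors, which also express Sox9. Pending evidence of near-complete loss, write that no defect was detected with Shh-Cre at these stages, and that an epithelial requirement is not excluded.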